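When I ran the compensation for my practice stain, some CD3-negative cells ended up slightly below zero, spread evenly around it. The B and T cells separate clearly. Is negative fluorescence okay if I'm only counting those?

Yes, that's fine. Compensation subtracts the estimated spillover from each cell's signal, and measurement noise leaves some negative cells a little above zero and others a little below. An even spread around zero is what you expect from correct compensation, so there is no need to adjust it.

Use a biexponential or logicle display and extend your CD3-negative gate to include the events below zero, so that you don't undercount B cells. With the populations clearly separated, you can go ahead and count.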